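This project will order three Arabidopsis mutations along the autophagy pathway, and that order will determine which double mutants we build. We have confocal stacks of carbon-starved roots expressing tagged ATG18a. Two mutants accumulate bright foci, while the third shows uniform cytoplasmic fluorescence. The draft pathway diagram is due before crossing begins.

Most people would put the mutant without foci first, at recruitment. However, ATG18a scattered across tiny membranes also looks uniform, so that placement may be too early.

We will first pellet membranes from identically starved mutant and wild-type roots without detergent. We will blot lysate, supernatant and pellet for ATG18a and ATG5, normalize pellets to PIP2;7, and measure ATG8 lipidation separately. Pellet depletion with steady totals will support defective recruitment or retention. Retention with reduced lipidation will suggest a block after binding, and persistence of both will suggest defective assembly.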